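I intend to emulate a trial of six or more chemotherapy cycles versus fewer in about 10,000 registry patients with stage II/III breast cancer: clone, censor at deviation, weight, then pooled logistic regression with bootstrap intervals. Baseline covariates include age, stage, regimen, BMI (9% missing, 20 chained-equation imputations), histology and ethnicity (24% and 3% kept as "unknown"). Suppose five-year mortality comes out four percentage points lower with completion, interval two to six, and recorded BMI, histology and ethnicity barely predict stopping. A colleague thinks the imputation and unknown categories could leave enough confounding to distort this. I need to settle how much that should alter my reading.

Your estimate responds to any prognostic difference between completers and stoppers that survives weighting. For BMI, histology or ethnicity to create that difference, they must predict both stopping and death, and their recorded values barely predict stopping. The missing values would have to behave very differently. As a rough illustration, a hidden feature adding 15 points to mortality would need a 27-point prevalence imbalance between strategies to produce your whole effect. Even within the 24% with unknown histology, that would require essentially complete separation, and the BMI and ethnicity gaps offer less room still. Unknown categories are imperfect adjustment, but I would expect tenths of a point here.

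A separate question is what you would see if extra cycles did nothing. Patients who stop because of toxicity, declining fitness or early progression could still die more often. Cloning deals with immortal time, but the weights only correct for reasons for stopping that you measure. If deterioration added roughly 20 points to mortality and were 10 points commoner among stoppers, it would contribute two points. That is plausible with baseline covariates alone, and the bootstrap interval would not reflect it.

Your colleague's concern should therefore alter your reading very little. Keep the estimate of four points lower mortality, interval two to six, and show a version with histology and ethnicity imputed, which I expect to agree. Present it as an observational estimate that assumes adequate control of why treatment stopped, and put any further effort into adding time-updated toxicity, admissions or progression to the weights.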